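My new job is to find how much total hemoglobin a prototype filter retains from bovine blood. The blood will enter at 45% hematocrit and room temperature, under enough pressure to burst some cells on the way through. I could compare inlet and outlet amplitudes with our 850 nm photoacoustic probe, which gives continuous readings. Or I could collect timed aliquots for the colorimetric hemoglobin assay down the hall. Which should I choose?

The probe is tempting, but I'd be comparing a pigment in two different physical states and calling the difference an amount. In a dense suspension, breaking the particles can itself change the signal. That's probably because scattering falls and light is deposited differently, although the explanation isn't established.

My inlet will hold mostly intact cells, and my outlet will hold cells plus released hemoglobin. Concentrated human blood loses about 1% of its apparent hemoglobin per percent lysed in near-infrared photoacoustics, even when everything stays in the sample. I can only suspect the same of bovine blood on our probe. If it holds, a filter that retained nothing but burst a tenth of the cells would appear to capture about a tenth of the hemoglobin.

I'll take the aliquots, then, since amplitude may follow intact cells more closely than total hemoglobin. I'll mix each without spinning, lyse it completely, dilute it for the assay, and multiply concentration by volume to balance inlet against outlet. Before giving the probe any role, I'll test it on blood–lysate mixtures spanning 0–30% lysis, with matched oxygenation and assayed, equal hemoglobin. A decline across those would show that its signal can't be read as retention.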